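Blocking an activity rarely abolishes it, and the remnant can matter when its source is plentiful or the detector is keen.

Mouse geneticists kill selected liver cells using a toxin receptor gene locked behind two stop signals. Animals with only one stop removed, throughout the tissue, should be unharmed. Yet weeks of toxin can scar their livers, possibly because the remaining stop lets a little receptor be made in very many cells.

Fly researchers label neurons' output sites with a green marker meant to appear only where a genetic driver activates it. One brain region can stain with quite unrelated drivers, perhaps because the marker needs no driver there. Both cases call for a control in which the supposedly silent component can reveal itself.

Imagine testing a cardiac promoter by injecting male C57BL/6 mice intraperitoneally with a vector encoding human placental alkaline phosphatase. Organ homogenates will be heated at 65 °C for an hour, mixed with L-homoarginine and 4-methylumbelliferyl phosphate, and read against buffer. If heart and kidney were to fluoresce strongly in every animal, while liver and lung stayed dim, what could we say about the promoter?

Once again the interpretation rests on an untested block, and anything that gets past it will be attributed to the intended source. Heat and inhibitor act as the stop signal, holding back the mouse's own phosphatases. Their surviving activity would recur in every animal, like the stray green in flies, and could convict a specific promoter of leaking.

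We could neither claim nor exclude expression in kidney. That organ is known to be capable of high endogenous activity after both treatments, even without vector, so background is the probable explanation. To decide, assay kidneys from several vehicle-treated mice in the same run, and stain reserved tissue beside a known positive. If both groups read similarly high and staining is negative, drop kidney from the specificity comparison and explain why. Accept renal expression only when an excess over vehicle comes with staining or reporter mRNA.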